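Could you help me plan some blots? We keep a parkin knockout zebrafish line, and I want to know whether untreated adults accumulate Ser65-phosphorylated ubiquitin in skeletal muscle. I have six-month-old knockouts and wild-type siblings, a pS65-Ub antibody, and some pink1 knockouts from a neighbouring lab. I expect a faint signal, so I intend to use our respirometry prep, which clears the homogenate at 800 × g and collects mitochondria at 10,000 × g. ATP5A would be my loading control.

Make your first comparison in unfractionated muscle, dissolving the membranes in detergent before you discard any pellet.

The reason comes from parkin-null flies, where basal pS65-Ub is strong in total lysate but barely elevated in crude mitochondrial fractions. It sits on swollen, disrupted mitochondria, which may sink with the debris or break into pieces too small to collect. Neither route is established, and whether fish behave similarly needs testing. Those organelles are also low in ATP5A, so your loading control could look perfect after you had lost them.

I would adapt the fly procedure as follows.

1. Take the same muscle region from age-matched fish of all three genotypes, and keep everything cold.
2. Make RIPA buffer with 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS, plus protease and phosphatase inhibitors.
3. Put a small piece of muscle straight into 180 µL with 1.4 mm ceramic beads. You will need to optimise the amount of tissue.
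4. Bead-beat for three 10-second bursts, cooling between them, and rest on ice for 10 minutes.
5. Spin at 21,000 × g for 5 minutes. Transfer 90 µL of supernatant, spin that at the same speed for 10 minutes, and keep 50 µL.
6. Blot 30 µg in LDS sample buffer, normalising each lane to a total-protein stain.
7. Accept only signal that is missing from the pink1 knockout or removed by the deubiquitinase USP2.

If you still want fractions, run your respirometry prep on each genotype and blot every pellet and supernatant beside the total lysate. Adopt it only if it preserves any genotype difference in the total. Finally, report a blank lysate lane as below detection, since trace amounts can escape a blot.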